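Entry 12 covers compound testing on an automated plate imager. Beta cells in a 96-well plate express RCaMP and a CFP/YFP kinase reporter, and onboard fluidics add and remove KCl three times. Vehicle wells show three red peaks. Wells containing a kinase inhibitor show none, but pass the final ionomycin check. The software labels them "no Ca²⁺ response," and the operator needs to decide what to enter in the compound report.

The label may reflect RCaMP's detection limit. Early versions have a Kd around 1 μM, so a compound that weakens Ca²⁺ entry can hide spikes without abolishing them. H89 can leave RCaMP flat in KCl-pulsed MIN6 cells that are still spiking. Ionomycin floods cells with Ca²⁺ and does not test sensitivity to small rises. Resolve the question with YC-Nano50, whose Kd is about 50 nM.

1. Retain the original wells in your layout, and add matched wells co-expressing YC-Nano50 and RCaMP. Exclude the kinase reporter from these, because the imager cannot separate two CFP/YFP sensors.
2. Assign vehicle and compound to both types of well, and include buffer-only exchanges.
3. Program the same KCl pulses everywhere. Dispense compound before the first pulse, and include it in the treated wells' stimulus and wash reservoirs. Avoid relying on spontaneous oscillations, which kinase inhibitors can disrupt.
4. Collect cyan, yellow and red images. Subtract background, then divide the yellow/cyan ratio and the red intensity by their own baselines.
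5. Require both Ca²⁺ indicators to follow all three pulses in vehicle.
6. Score vehicle and compound wells from YC-Nano50. A spike must coincide with a pulse, reverse afterward, and exceed the buffer-only change.

If YC-Nano50 alone responds, enter "Spikes persist in parallel wells but are not detected by RCaMP." If neither responds, check that raising Ca²⁺ can still lift the YC-Nano50 ratio above its resting value before entering "No spikes were detectable."

Do not enter "unchanged" on the strength of similar ratios. YC-Nano50 saturates and buffers Ca²⁺, so keep the red channel for distinguishing larger rises.

Support for this explanation is narrow, resting on uncalibrated traces with one drug and cell line. Run the paired wells for your own compound, and remember that they neither exclude direct interference with RCaMP nor identify the compound's target.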